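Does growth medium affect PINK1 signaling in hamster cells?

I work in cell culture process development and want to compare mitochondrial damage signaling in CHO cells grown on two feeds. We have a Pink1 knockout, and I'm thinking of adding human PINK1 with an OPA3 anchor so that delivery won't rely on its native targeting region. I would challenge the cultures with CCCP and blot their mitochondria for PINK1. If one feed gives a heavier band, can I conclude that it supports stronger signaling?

No. Compare the feeds by phospho-Ser65 ubiquitin, and make an HSP60 presequence your first choice for targeting.

In human Flp-In T-REx HEK293 cells, OPA3-anchored PINK1 collects at mitochondria but yields no detectable ubiquitin or Parkin phosphorylation, even after depolarization. Results are mixed across labs, with some finding that it recruits Parkin. Its behavior in hamster cells is an open question, so assume for now that a heavy band could be inactive protein.

PINK1 has to engage the TOM import complex to activate. The anchor may skip that step, or it may distort or misorient the protein. The HSP60 fusion works either way in human cells, where it reaches roughly wild-type phosphorylation. Since you are changing species, run one pilot on your standard feed:

1. Fuse HSP60 residues 1–27 to human PINK1 residues 111–581. Leave that whole stretch intact. Fusions starting after Ile111 express normally but don't activate, and disrupting the C-terminal extension also destroys activity.
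2. In your knockout, separately express this fusion, the OPA3 fusion, wild-type PINK1 and kinase-inactive D384A. The last two define a real response and the background.
3. Split each culture between vehicle and CCCP, starting at 10 µM for 3 hours. The HSP60 fusion still needs depolarization.
4. Isolate mitochondria in cold buffer with phosphatase inhibitors, protease inhibitors and 200 mM chloroacetamide to preserve the modified ubiquitin.
5. Run separate blots for PINK1, its Ser228 autophosphorylation and phospho-Ser65 ubiquitin. Let the third decide, because PINK1 can be abundant and autophosphorylated without phosphorylating ubiquitin.
6. If the anchored fusion signals, titrate it to match depolarized wild-type PINK1. A signal that persists means you can treat it as active in your cells.

The result to expect is CCCP-induced phospho-ubiquitin with wild type and the HSP60 fusion, and background with the other two. Once you see that, grow the HSP60 cells on both feeds and compare their CCCP-induced phospho-ubiquitin at equal mitochondrial loading.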